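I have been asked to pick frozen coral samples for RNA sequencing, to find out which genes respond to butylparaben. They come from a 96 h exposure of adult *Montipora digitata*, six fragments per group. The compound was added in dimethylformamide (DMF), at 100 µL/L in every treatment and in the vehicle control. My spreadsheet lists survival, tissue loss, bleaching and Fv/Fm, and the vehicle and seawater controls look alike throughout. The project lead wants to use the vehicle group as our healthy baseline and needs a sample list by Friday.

First I must find out whether the vehicle controls ejected their mesenterial filaments. DMF can bring out these digestive threads below 100 µL/L, whereas everything in my spreadsheet can look normal at roughly fifteen times that dose. My healthy baseline could be a stressed coral.

I will ask for stereomicroscope records of ejection and deep polyp retraction, then compare the fraction affected in the two controls. An excess with DMF makes the experiment potentially confounded. If nobody looked, the question stays open. Either way, I would sequence both controls, although that cannot reveal whether DMF changes the response to butylparaben.

For a gene list attributable to butylparaben alone, I will recommend a new exposure. I would stir excess compound in seawater, in glass, for at least 48 h at test temperature, let it settle for an hour, and pipette out the central 80%. Dilutions of that stock, checked analytically, need no vehicle.

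The DMF evidence rests on one clone, so I will also watch spare fragments with and without it before we pay for sequencing.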